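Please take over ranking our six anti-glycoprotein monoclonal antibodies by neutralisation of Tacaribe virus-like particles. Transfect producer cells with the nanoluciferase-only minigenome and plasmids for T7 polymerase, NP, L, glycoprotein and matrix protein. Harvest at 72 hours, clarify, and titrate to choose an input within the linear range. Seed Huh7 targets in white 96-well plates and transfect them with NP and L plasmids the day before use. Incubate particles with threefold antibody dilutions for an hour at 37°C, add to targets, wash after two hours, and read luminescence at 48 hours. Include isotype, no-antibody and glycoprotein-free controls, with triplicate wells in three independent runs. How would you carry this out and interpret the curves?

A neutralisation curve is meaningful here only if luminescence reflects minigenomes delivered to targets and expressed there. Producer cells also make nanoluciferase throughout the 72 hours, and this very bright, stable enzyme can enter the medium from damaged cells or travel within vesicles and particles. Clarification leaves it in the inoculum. Could enough remain to distort the ranking? That happens when the inoculum stays on the cells or new expression is weak. Here the targets are washed, their NP and L amplify incoming minigenomes for 48 hours, and the glycoprotein-free control estimates the residue.

Could that amplification hide neutralisation instead? It could if the signal saturated or particles spread, but the input is in the linear range and the targets make no glycoprotein or matrix protein. The antibodies act at entry, and NP and L cannot rescue a minigenome that never arrives.

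The assay should go ahead as planned. Scale each plate between its glycoprotein-free and no-antibody wells, confirm that the isotype curve is flat, and rank by fitted half-maximal inhibitory concentration. Report maximum inhibition alongside it, and tie antibodies that the three runs cannot separate.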